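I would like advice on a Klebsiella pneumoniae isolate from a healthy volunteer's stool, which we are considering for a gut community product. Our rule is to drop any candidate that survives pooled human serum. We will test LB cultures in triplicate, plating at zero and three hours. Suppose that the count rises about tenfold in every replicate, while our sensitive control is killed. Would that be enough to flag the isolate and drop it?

Yes, that would be enough, and your LB cultures are all you need for this decision.

The choice of medium becomes a problem when someone wants to clear a strain because serum killed it. E. coli Nissle 1917 looks sensitive coming out of LB and yet grows in serum coming out of M9 glucose. Killing after LB therefore has to be followed up with cells grown in M9 glucose.

In the case you describe, the isolate is already multiplying. Survival after either medium earns a flag, so no M9 result could remove it. A second medium might change how much the isolate grows, but your rule does not depend on the amount. The death of your control also shows that the serum is active.

Run the assay as planned, and divide each three-hour count by its starting count. Record the fold increase, the serum lot and the use of LB. If the counts rise as you suppose, flag the isolate as serum resistant in this assay and take it off the candidate list.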